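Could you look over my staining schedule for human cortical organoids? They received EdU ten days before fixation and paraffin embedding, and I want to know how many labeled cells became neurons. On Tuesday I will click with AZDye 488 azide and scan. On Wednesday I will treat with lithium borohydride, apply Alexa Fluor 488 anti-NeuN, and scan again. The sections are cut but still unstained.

Swap the two stains. Clicked AZDye 488 can survive repeated borohydride treatments that erase similar antibody dyes, so your schedule risks making every EdU-labeled cell look like a neuron.

1. Stain and scan NeuN.
2. Bleach with 1 mg/mL lithium borohydride for 15 minutes, and verify that green is blank.
3. Click and scan EdU. The earlier bleach will not noticeably weaken the reaction.
4. Keep all later markers out of green.

Persistence is known only qualitatively, from mouse paraffin sections, so check yours by clicking, bleaching and rescanning a spare.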